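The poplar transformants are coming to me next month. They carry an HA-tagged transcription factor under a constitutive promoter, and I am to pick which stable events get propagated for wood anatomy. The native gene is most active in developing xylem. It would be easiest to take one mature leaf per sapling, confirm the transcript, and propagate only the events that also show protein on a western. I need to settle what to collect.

A tissue can be rich in transcript, and be translating it, while its western stays blank. Wheat overexpressing tagged PLATZ1 does this in expanded seedling leaves, with the proteasome contributing to the loss. Its apices and young stems, where the native gene is on, give bands, perhaps by sparing the protein. Poplar need not follow suit, but one gel is cheap next to losing an event.

I will therefore scrape developing xylem from a spare plant of one transcript-positive event and run it against mature leaf at equal total protein. Untransformed xylem and leaf go alongside, with an HA-positive extract. Whichever tissue gives a clean, specific band becomes my screening sample, taken at one stage from all events. If both do, I will use leaves.

Should the leaf have message only, I will make protoplasts from that event's leaves and compare 50 µM MG132 with plain DMSO, extracting at zero, two and four hours. Every transcript-rich event with an empty leaf lane stays in culture until it has had both the xylem blot and this test.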